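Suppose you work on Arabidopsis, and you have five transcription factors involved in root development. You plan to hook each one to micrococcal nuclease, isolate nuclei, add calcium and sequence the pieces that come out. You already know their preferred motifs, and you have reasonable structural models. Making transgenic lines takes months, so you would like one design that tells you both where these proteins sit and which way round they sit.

Give the enzyme enough leash. Put about 33 mostly hydrophilic residues between factor and nuclease, with a 3×FLAG tag making up most of them.

You might expect eight residues to draw a finer picture. But imagine a protein ending in a long floppy tail. It already has a leash, so your trimming probably changes little. Now imagine one whose end is propped away from the DNA. Trim there, and you may wait months for a plant that gives no cuts.

How do you get direction, then? Look at your models and tag the end held closest to the DNA. If cuts land on both sides, consider the other end, because the protein may still be oriented.

Next, be quick. Stop at about 30 seconds, call your sites from that sample, and compare flanks at strong motifs lined up by strand. Peaks that turn up later over poor motifs need independent proof.

Remember that this advice rests on a few yeast proteins, and reach is only the likely explanation. Check that known root targets get cut well above random regions.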